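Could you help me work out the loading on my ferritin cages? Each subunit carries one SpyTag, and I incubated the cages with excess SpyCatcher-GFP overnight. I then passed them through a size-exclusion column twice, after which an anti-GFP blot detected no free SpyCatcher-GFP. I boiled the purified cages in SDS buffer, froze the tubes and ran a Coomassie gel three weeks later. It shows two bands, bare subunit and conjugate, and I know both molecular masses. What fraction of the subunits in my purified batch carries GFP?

You can use the gel you have. Stored SDS samples can overstate coupling when free SpyCatcher and unreacted SpyTag remain together, since the reaction can apparently continue after boiling. Your columns removed the free SpyCatcher-GFP before denaturation, so the bare subunits had nothing to react with in the freezer.

Measure the background-subtracted intensities of the conjugate, C, and the bare subunit, U, within the linear range. Then calculate (C/Mc)/(C/Mc + U/Mu), where Mc and Mu are their respective molecular masses. Report the result as the estimated fraction of subunits carrying GFP in this batch.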